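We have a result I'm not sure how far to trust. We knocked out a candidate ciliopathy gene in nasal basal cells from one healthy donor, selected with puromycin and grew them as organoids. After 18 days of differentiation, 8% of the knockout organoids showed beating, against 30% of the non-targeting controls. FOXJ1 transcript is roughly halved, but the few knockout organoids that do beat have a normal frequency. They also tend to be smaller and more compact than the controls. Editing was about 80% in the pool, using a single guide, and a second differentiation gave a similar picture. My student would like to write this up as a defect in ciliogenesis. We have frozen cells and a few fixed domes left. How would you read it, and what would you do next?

I'd read this as reduced ciliated differentiation, which doesn't yet establish a ciliogenesis defect. Lower FOXJ1 and small, compact organoids suggest an earlier problem with growth, lumen formation or maturation. Nasal organoids often stay solid and then show few beating cilia, which could explain both your low control rate and the gap. With only 30% of controls beating, day 18 may also exaggerate a delay. The normal beaters could simply be unedited or in-frame cells, and repeating the same pool doesn't exclude an off-target effect.

1. Stain the fixed domes for FOXJ1, acetylated tubulin and a basal body marker such as centrin. Score the fraction with lumens, then compare size-matched hollow organoids blind. Fewer FOXJ1-positive cells with normal cilia suggests a fate problem or delay. FOXJ1-positive cells with absent or stunted cilia supports your student, while normal-looking cilia in non-beating organoids suggests a motility defect.
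2. Thaw cells and repeat at matched passage and density, scoring days 18, 28 and 35 to see whether the knockouts catch up. If many are solid, try opening the lumens in both groups with four days in growth-factor-free Advanced DMEM/F-12 before PneumaCult-ALI plus 10 µM DAPT, scoring from 6 to 10 days after that switch. This may not help every culture, so check lumens and beating against wells switched directly. Use air-liquid interface cultures if the controls stay poor, as these need no lumen, usually ciliate better and are easier to score.
3. Pick and genotype beating and non-beating organoids to see whether the beaters escaped knockout.
4. Confirm with a second guide or a guide-resistant rescue, ideally in two more donors, with identically selected controls.

The staining is quickest and will tell you most. For now, your student can write that targeting the gene reduced the proportion of beating organoids and FOXJ1 expression in one donor.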